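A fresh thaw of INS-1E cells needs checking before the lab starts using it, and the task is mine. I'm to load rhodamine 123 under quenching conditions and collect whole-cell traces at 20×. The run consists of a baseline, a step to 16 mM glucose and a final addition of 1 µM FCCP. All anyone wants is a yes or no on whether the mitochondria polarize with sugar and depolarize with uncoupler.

Do I need to resolve nuclei? That matters when oligomycin follows high glucose, because it dims the mitochondria and makes whole-cell traces suggest a hyperpolarization that isn't there. My run contains only glucose and FCCP, and whole-cell traces get the direction of both right in INS-1E cells. Direction is all I've been asked for.

I'll stay at 20×, subtract background and divide each cell's trace by its baseline. If fluorescence falls with glucose and rises with FCCP, I'll pass the batch.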